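A test misses real positives when its signal needs more than the property being sought. I have been reading about two examples.

Heparin chemists infer that a fragment's end sugar lacks a particular sulfate when a glycuronidase enzyme removes that sugar. Yet many fragments without the sulfate resist, some probably because the enzyme also prefers a sulfate on the next sugar. Sulfate-free ends are therefore undercounted.

Likewise, repairing an inactive relative of the protease cathepsin B can restore cutting without restoring normal responses to inhibitors or labelling probes, possibly because other substitutions alter binding. Anyone who insists on those responses writes off a working enzyme.

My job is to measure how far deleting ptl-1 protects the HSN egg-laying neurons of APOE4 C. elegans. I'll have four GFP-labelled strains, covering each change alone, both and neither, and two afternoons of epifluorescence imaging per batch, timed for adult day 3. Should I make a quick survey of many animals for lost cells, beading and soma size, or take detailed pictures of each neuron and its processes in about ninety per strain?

The survey makes breakdown the price of being counted as damaged, and any such added condition hides the cases that don't meet it. A malfunctioning but continuous neuron is my uncut sugar or unlabelled protease. Breakdown can track dysfunction at this age, but inconsistently, and nobody knows why. I might understate the injury and leave myself little rescue to detect.

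I'll take the detailed pictures, though what to look for comes from worm work and not from analogy. Extra right-angle turns, oblique stretches and hooks in the proximal axon look like guidance mistakes. However, they accumulate in adults, follow egg-laying failure and are partly suppressed by the deletion. Soma measurements would mislead me, because the deletion itself makes somas look bigger and dimmer.

All imaging animals will get FUdR from mid-to-late L4, so that internal larvae can't distort the neuron. I'll score path, trace length in support, and tally classical degeneration separately and blind, verifying missing cells with Nomarski optics. I'll trust each readout if it orders the strains much as internal hatching does in their unsterilised siblings.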